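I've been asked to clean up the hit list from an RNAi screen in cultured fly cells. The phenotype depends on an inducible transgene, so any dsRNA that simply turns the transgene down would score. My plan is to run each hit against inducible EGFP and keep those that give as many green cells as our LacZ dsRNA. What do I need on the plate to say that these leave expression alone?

My whole verdict rests on LacZ, which is itself a dsRNA treatment. Such controls can lower reporter expression in fly cells, and an equally suppressive hit would then look innocent. So I need untreated wells, buffer-only wells and a second unrelated dsRNA at the same dose. If both dsRNAs match untreated cells, LacZ stays. If both drop alike, I keep a dose-matched baseline and try less dsRNA. If only LacZ drops, swapping controls has precedent, though no head-to-head proof. I'll make that swap and repeat both assays on the hits I kept.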